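A trace of damaged DNA, fixed to the bottom of a well, is all the substrate that a repair assay offers. Purified enzyme processes it readily, but crude nuclear extract can do worse the more one adds, probably because other proteins smother the DNA. What I take from this is that a reaction proved in clean solution can be blocked by whatever else a real sample brings.

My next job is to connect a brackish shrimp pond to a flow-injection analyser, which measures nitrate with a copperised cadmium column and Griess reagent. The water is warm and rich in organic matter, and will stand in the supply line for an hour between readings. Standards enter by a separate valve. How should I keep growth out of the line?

Whatever I use against growth will steep in the sample for an hour. Pond water is then my crude extract, the standards my purified enzyme, and leachate from the obvious copper tubing my blocker. I could miss a real nitrate build-up.

In estuaries, copper at the inlet can erase 20–90% of the signal. Instead of covering a substrate, it seems to destroy the diazonium intermediate, acting as Cu(I) stabilised by thiols and chloride. I suspect that pond water would behave likewise. The column's copper should stay metallic, so it tells me nothing.

The enzyme assay is rescued with decoy DNA, but I have no proven additive. I'll install plastic tubing and a 0.45 µm polyethersulfone filter, and replace them regularly. Any copper alternative must first match that line using fresh pond water held for the full hour, since clean standards could pass regardless.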